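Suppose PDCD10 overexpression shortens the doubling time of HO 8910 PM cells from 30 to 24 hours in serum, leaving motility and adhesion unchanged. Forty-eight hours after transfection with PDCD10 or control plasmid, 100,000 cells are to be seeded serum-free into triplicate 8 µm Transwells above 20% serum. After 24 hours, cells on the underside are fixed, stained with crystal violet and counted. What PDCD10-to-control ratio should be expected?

A crystal violet count registers every cell attached to the underside at fixation, whether it crossed the membrane or was born there. With motility and adhesion unchanged, the same fraction of cells should cross in both groups, so any excess must come from cell number. The question is how much faster division can contribute.

Growth during the 48 hours after transfection does not carry over, because both groups are counted and seeded at 100,000 cells. Only the 24 hours in the insert matter. At the full serum growth rates, PDCD10 cells would multiply 2-fold, while controls would multiply by 2 raised to the power 24/30, or about 1.74-fold. The ratio is then 2/1.74, or about 1.15.

That figure is effectively a ceiling, since it assumes that both populations divide at full speed throughout. The cells must first recover from detachment and settle, and they begin in serum-free medium. Division will not stop altogether, because cells already committed to a cycle finish it, serum diffuses upward, and cells that cross meet 20% serum. If the growth difference operates for roughly half the assay, the ratio is about 1.07. Producing even a 1.5-fold excess from these doubling times would take about 70 hours, so proliferation is a real but small contributor here.

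The expected PDCD10-to-control ratio is therefore close to 1, roughly 1.1 and within about 1.0–1.15, which may well be lost in the scatter of triplicate inserts. This is what the experiment would show with no migration effect at all. An excess of around 10% should not be read as greater motility, whereas a reproducible ratio of 1.5 or 2 could not be explained by the stated growth advantage.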